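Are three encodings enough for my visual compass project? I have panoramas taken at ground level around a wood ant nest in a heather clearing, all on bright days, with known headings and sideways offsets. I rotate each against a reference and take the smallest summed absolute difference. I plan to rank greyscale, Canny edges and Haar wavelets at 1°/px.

Add a fourth: greyscale with the sky set to zero in every image and everything else untouched. Check that this weakens the skyline contrast. Edges and wavelet details discard uniform sky automatically, while raw pixels are swamped by it. Once that handicap goes, pixels can climb from about worst to tying edges and passing wavelets at 1°/px, so count only wins over this fourth version. Try 0.5°/px too, since wavelets profit from fine detail and blurring removes it. Support outside simulation is thin, so your heather may rank them differently.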